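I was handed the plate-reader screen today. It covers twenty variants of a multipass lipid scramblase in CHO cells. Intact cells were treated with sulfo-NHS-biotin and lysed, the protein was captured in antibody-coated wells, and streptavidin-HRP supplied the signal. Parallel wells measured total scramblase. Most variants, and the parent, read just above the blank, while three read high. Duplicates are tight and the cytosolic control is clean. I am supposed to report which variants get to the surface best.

If I simply sorted by absorbance, I could call well-delivered variants failures and promote three that merely react better. The wells report surface amount times labeling efficiency, just as a pulldown would. Mouse TMC1 is largely missed by this chemistry even at the surface, probably because its lysines are out of reach. Tight duplicates and a clean cytosolic control would never warn me.

So my first job is to establish whether our exact construct can be labeled. I'll mark the extracellular lysines on its predicted structure and cross off any that are buried, near the membrane or salt-bridged. Then I'll see whether the variants add, remove or disturb any. Models can be wrong, so I also need a known surface-localized version to read well above an ER-retained one. Another species' protein won't do. If exposed lysines remain undisturbed and those controls separate, I can use the plate data.

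If not, I'll do the following.

1. I'll express C-terminal mCherry fusions with EGFP-CAAX, including surface-targeted and retained parents.
2. I'll code the dishes and take confocal sections with crisp edges, holding acquisition and threshold rules constant.
3. For every cell, I'll sum EGFP intensity over pixels above threshold in both channels, then divide by all above-threshold EGFP intensity. That gives the thresholded Manders coefficient.
4. I'll let the controls' scatter set my cell numbers and rank by means over independent transfections. Anything within replicate variation is tied.
5. I'll isolate plasma membranes from the leaders and blot them, normalizing to Na/K-ATPase. Stray organelles give even retained protein a band, so I need that control and an ER marker alongside.

A variant supported by both images and fractions stays in, whatever its absorbance. My report should say that close rankings are unvalidated, that overlap doesn't demonstrate insertion, and that activity needs its own assay.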